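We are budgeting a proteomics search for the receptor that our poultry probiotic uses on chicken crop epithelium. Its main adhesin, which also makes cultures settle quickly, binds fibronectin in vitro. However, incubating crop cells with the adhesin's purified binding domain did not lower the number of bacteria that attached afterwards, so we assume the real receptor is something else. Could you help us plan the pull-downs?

Retest fibronectin before paying for proteomics. Rapid settling suggests that your adhesin may self-associate, so the bound domain could have replaced fibronectin sites with new bacterial docking sites. That mechanism is unconfirmed, but omitting zinc would not exclude it.

Split cells from three birds among buffer, your domain, a different fibronectin-binding adhesin and a nonbinding relative, matching protein molarity. Count attached bacteria and the fraction in clumps. If only the different adhesin inhibits, prioritise fibronectin. If your domain creates clumps, its failure to lower counts gives you no reason to seek another receptor.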